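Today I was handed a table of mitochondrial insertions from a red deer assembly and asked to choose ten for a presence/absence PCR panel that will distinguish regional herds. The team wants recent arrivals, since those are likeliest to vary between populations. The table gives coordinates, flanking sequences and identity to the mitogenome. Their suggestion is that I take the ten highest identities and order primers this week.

Ranking by identity amounts to dating these insertions, so I need to trust their interior bases. Unique flanks only tell me the address is right. Mitochondrial reads can apparently overwrite an old insertion during assembly, lifting it from around 90% to 98% and making it seem a fifth of its age. Most loci should be fine, but sorting from the top would favour any affected ones. I could end up buying primers for ancient insertions that every herd carries.

So I'll look up each candidate's flanks in independent red deer, sika and wapiti assemblies. I'll align all recovered copies to one mitogenome, doubled to cover the circular join, and record a percentage for each assembly. Merely ticking "present" would hide the discrepancy.

If ours is several points above the rest, I'll request raw long reads and rebuild it from those anchored outside the insertion. The overwriting mechanism isn't established, but those reads can settle the sequence regardless.

I'll favour candidates whose high identity is reproduced and whose flanks join cleanly in several genomes of close relatives. Anything I can't corroborate gets labelled "unverified, possibly much older".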